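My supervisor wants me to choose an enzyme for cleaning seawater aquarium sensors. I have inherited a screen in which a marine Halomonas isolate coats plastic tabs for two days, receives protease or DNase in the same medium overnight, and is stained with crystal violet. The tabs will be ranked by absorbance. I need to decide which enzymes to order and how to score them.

I cannot assume protease will lighten the tabs. Like periodate, it can intensify staining, possibly by slackening the film without detaching it. I will order DNase too, because DNA can support a two-day-old film and salty spent medium need not prevent digestion. The evidence is slim and concerns lactic acid bacteria, so Halomonas needs its own check.

I will subtract cell-free blanks, divide by fully matched buffer controls, and test both directions. Darker tabs get attached cell counts before ranking, and unchanged ones prompt an enzyme activity check in that medium.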